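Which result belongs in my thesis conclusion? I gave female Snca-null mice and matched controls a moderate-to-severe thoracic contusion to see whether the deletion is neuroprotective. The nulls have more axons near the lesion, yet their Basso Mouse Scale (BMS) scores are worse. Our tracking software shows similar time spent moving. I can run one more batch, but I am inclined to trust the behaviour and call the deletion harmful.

The usual approach treats untreated BMS as a measure of damage once activity looks normal, but injured nulls may step poorly because surviving circuits lack dopamine drive.

On days 7 and 14, score both genotypes, give the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally), and rescore blind after 15 minutes. Compare the after-minus-before changes between genotypes. If only nulls improve, briefly and without moving more, weak drive is a plausible explanation. Support for this is limited, so include randomized vehicle groups. Keep your recovery curve drug-free, and let histology decide neuroprotection.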